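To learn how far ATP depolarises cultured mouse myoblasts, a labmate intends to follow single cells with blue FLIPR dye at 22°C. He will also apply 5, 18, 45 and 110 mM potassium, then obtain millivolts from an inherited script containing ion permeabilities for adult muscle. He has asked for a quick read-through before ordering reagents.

If those permeabilities misrepresent his myoblasts, every response will be misscaled. Such Goldman-Hodgkin-Katz calibrations read a third to a half low in some HEK cultures, where Nernst stays within about 10% of clamp values.

He should regress ln(F/F0), the log of fluorescence over baseline, on ln[K⁺] for his three steps above 10 mM, allowing an intercept. The slope, |z|, gives ΔV = (25.4 mV/|z|) × ln(F/F0), but only under potassium dominance. Underestimation becomes suspect at 1 or above, and twofold or greater overestimation far below 0.6. Approve the conversion for straight fits near 0.6–0.7, and require electrode recordings otherwise.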